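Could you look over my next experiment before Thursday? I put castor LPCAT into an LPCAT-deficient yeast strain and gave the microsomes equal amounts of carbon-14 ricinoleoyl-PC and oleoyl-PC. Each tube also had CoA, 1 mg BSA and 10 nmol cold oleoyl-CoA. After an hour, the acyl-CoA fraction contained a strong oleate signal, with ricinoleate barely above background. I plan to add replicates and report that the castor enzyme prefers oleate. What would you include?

Include the chloroform phase, because it may reverse your conclusion. Ricinoleoyl-CoA is broken down by yeast thioesterases some five times faster than oleoyl-CoA. Your BSA preserves the oleoyl ester but hardly helps the other, and the cold pool cannot stop the loss. Expect nearly all released ricinoleate to be free acid.

On Thursday, run complete reactions, empty-vector controls, and reactions containing DTNB in excess over free thiols to scavenge CoA. Also incubate each acyl-CoA with empty-vector microsomes and your usual BSA to check its stability.

Extract with acetic acid and chloroform/methanol. Separate the chloroform lipids by TLC and count both free acids. Wash the aqueous phase, together with its protein, three times with chloroform, then saponify, acidify, extract, separate and count.

For each fatty acid, add the acyl-CoA and free acid dpm, subtract the matching empty-vector total, and divide by specific radioactivity. Compare those values.

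If DTNB leaves only traces of both products, release requires CoA, which argues against a phospholipase. You will probably find that ricinoleate is favoured severalfold.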